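Confine a brain scan's smoothing to a sheet one voxel thick, and it may average nine voxels where ordinary smoothing averages 27. If the scoring punishes blur, this anatomically guided method can come first just because it blurs less, while seeming to vindicate anatomy.

Psychologists face something comparable when people classify fleeting images by shape or meaning. The rule that lumps the hardest images to see together scores better, probably because a blank impression suggests the answer. In each field, a side feature earns points that are awarded to something more interesting.

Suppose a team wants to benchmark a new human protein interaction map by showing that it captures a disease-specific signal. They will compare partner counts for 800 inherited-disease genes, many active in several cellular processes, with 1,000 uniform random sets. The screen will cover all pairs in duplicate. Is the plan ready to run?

This benchmark also compares groups that are unequal in a side feature. Having many jobs raises partner counts, much as less blur or a helpful blank can raise accuracy. The map could pass by capturing ordinary cell biology, and its disease signal would probably be overstated.

Disease genes concentrate in functions with characteristic places in the network, however evenly it is screened. So the team first needs non-disease sets with the same spread of functions. They can't adjust one setting, as imagers can, because every gene arrives with several labels. They should draw 800 annotated controls and swap members at random, keeping only changes that bring counts for several dozen process terms closer to the disease list's. They should repeat this 1,000 times, publish both comparisons, and claim a signal beyond annotated function only if it survives matching.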